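A thousand bases on either side is the customary margin of DNA around genes used to train gene-finding programs. For unknown reasons, that margin can cost one program considerable accuracy while leaving another unharmed. A contest between them partly measures who tolerates the margin.

Likewise, a burst of ultrasound that suits plain polystyrene nanobeads can aggregate amine-coated ones in culture medium. Differences in their uptake by cells may then reflect the preparation. Both comparisons reward whichever entrant fits the common procedure.

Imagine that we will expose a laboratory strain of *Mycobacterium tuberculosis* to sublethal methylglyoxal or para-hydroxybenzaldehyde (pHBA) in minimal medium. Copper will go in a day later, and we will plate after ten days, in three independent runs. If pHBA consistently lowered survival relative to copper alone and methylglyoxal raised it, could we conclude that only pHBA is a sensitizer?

Our entrants are the aldehydes, and our customary margin is that day of waiting. All three runs would carry its bias against methylglyoxal, so we could conclude only that the compounds differ as pretreatments.

In this system, the timing can decide the sign. Methylglyoxal increases killing when added with copper, while pHBA, added that way, appears to reduce it. So run both aldehydes on both schedules, 24 hours ahead and simultaneous, with matched controls. For each, calculate log10(combination / aldehyde only) minus log10(copper only / untreated). A negative value means sensitization, which you should expect for early pHBA and simultaneous methylglyoxal. Report each verdict with its schedule.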